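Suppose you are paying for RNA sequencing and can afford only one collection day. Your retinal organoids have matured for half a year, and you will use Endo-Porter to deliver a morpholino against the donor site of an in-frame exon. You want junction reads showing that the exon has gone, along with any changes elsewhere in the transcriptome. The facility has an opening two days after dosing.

Let that opening go, and book one a month out. A sequencer counts the same molecules that a gel displays, and extra depth cannot reveal skipping that has yet to happen. In this tissue the effect can grow week after week, perhaps because delivery is slow and the oligo persists.

You might be tempted to use five times as much and keep the booking. You would then risk sequencing a toxicity response. Use about 10 µM, check lactate dehydrogenase release, and dose weekly for four weeks, treating age-matched organoids identically with a control oligo. Think in terms of half the transcripts or more, where a lone dose might give a third.

When the reads arrive, average the counts at the two inclusion junctions and call that I. Call the skipping junction count S. Percent skipping is 100 × S / (S + I).

We know little about how widely this timing applies, so run cheap weekly RT-PCR on spare organoids. If the signal is low but rising, postpone the libraries and keep dosing.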